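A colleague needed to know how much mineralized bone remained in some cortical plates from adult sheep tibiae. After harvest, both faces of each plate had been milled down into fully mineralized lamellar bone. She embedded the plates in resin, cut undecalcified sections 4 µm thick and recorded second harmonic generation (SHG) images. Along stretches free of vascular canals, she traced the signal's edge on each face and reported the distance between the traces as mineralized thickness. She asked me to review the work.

Her measurement is sound. An SHG edge misleads where lamellar bone is forming and the surface still carries deep osteoid. In thin undecalcified sections, that unmineralized layer can outshine the mature bone beside it despite having far fewer fibrils. Its collagen molecules seem to be ordered already, and mineral may dim the bone's signal. Tracing the bright edge then puts the mineralization front too far out, by roughly 8 µm, and finding the true front takes a registered mineral map of the same section.

These plates, however, were milled into fully mineralized bone after harvest. Any osteoid on the original surfaces went with the milling, and none could form afterward. Her traces also avoid the canals, where a forming osteon might have met the cut face. Collagen and mineral therefore end at the same place, and a mineral map would only redraw her lines.

I recommended that she keep the traces, confirm the pixel calibration and perpendicular sectioning as for any thickness measurement, and report the mean for each plate.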